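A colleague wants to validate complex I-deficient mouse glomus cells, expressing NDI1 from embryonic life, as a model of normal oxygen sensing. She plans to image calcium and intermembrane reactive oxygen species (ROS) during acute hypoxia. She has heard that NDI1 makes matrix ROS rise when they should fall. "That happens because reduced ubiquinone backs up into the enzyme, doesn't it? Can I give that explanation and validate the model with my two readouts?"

NDI1 does reverse the matrix response, even with complex I present, and both your readouts would miss it. The reason is less certain. Reduced ubiquinone may slow or reverse NDI1, releasing ROS into the matrix, or NDI1 might make other enzymes produce them.

Image matrix-targeted roGFP in GFP-reporter-free rescued, unrescued and plain wild-type cells. Follow the 400/484 nm excitation ratio, which oxidation raises, before, during and after hypoxia, then check responsiveness with 0.1 mM hydrogen peroxide. If function returns but the matrix response differs, present the model as a functional rescue with altered matrix redox signaling.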